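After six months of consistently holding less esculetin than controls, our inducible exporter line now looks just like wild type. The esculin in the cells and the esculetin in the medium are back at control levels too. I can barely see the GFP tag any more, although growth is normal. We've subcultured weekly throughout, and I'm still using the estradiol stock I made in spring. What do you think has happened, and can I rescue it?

The line has most likely stopped expressing the exporter, since the GFP and all three metabolite differences disappeared together. My best bet is transgene silencing, or low expressers taking over during six months of subculture. A bad estradiol stock comes second, as it usually keeps well at −20 °C, but it is the easiest to fix.

Make 20 mM estradiol in DMSO from powder, then split a culture three days after subculture into fresh inducer, old inducer and solvent alone. Use your usual dose, plus a flask with fresh inducer at 20 µM if that is higher. Check GFP at 24 and 48 hours against wild type, including another estradiol-inducible line if you have one. If fresh stock restores the signal, freeze single-use aliquots in the dark, confirm the esculetin phenotype and carry on.

If it doesn't, the best rescue is to restart from cryopreserved cells or early backup callus. Otherwise, look at individual induced cells. A few bright ones among many dark ones mean a mixed population, so plate uninduced cells thinly on fresh selection, pick 20 to 30 calli after three to four weeks, and test a piece of each for induction. Selection alone may not work, because the resistance marker can stay active while the exporter is silent.

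If the cells are uniformly dim, run RT-qPCR for the exporter and its activator (usually XVE), plus genomic PCR. A construct that is present but barely transcribed points to silencing. You can try 5-azacytidine at about 10 to 50 µM for one passage, but it is toxic and recovery is often temporary, so I would start retransforming at the same time.

Once you have expression back, bank two or three independent lines, keep the stocks free of estradiol, and restart suspensions every two to three months. Your earlier results should stand, but check the last few experiments for a shrinking effect before pooling them.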